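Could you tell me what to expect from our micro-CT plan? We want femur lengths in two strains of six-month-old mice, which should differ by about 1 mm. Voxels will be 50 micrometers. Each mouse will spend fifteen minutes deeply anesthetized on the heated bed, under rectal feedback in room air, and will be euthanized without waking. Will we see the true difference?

Resolution is the common concern, but your expected difference spans twenty voxels.

The bed does have a familiar weakness. A heater that replaces a whole body's losses through a small contact must be hotter than the core it maintains. In mice, floor heating can bring belly skin to 44–47 °C while the back stays near 35 °C, and your bed may well create a hot patch too.

To bias a result, though, that heat must act on what is measured, as it might with nerve activity or skin blood flow. Femur length was established over months, and fifteen minutes of warm skin cannot change it. Nor will these animals wake to feel any aftereffects. Expect the scans to show the real difference between strains, and use the heated bed and rectal feedback as planned.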